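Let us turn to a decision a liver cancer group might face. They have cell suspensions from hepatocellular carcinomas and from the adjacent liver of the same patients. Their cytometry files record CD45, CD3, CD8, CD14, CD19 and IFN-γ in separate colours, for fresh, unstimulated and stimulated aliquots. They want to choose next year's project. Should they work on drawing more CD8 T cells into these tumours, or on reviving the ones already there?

In human liver, a CD14-positive event can be a perfectly real, single CD8 T cell. Such cells appear to get the protein from myeloid cells, and they are among the better cytokine producers. They can also be several times more common in these tumours than in the surrounding tissue.

Now think about the customary first move, gating away everything with CD14. You may strip more T cells, and more responders, from the tumour than from its comparator. The tumour looks emptier or weaker than it is, and the gate has chosen your project.

So identify live, single CD45-positive lymphocytes lacking CD19, take the CD3-positive CD8 cells, and look at CD14 last. Verify that size and CD45 staining do not suggest doublets. Call the positive fraction f, its responding proportion p, and that of the remainder q. Compare the tissues on total CD8 abundance and on fp + (1 − f)q, and decide from there.

Reports of this subset's frequency conflict, so read f from your own fresh aliquots before assuming the distortion is large.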